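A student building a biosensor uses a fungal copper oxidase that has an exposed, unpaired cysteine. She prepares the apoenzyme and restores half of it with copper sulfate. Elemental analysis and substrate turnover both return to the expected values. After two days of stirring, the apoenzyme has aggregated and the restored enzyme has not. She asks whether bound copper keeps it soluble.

**Do her checks show that only copper differs?**

No. Added copper can irreversibly oxidize cysteine without lowering metal content or activity, and this may itself hinder aggregation, although that link is correlational.

**What should she add?**

She should compare both samples with never-stripped enzyme, counting thiols by maleimide-PEG gel shift and testing conditions where that enzyme aggregates. She should also strip the restored enzyme again.

**When can she credit copper?**

She can if thiols are preserved and stripping restores aggregation. Otherwise, she should compare never-stripped enzyme with apoenzyme and report copper occupancy.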